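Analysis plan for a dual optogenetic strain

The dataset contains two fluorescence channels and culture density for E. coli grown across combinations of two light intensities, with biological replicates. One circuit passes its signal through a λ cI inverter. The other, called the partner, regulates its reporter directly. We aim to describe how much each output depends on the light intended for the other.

Each reading arises in cells that make regulators as well as reporters. The inverter holds its output off by producing cI, which may also reduce partner expression despite having no intended target there. A model using only reporter load would treat these cells as unaffected and could predict the wrong sign.

Before fitting anything, we will assign every condition an expected cI level from the circuit logic. Our provisional prediction is lower partner expression at high cI.

We define P as background-corrected partner fluorescence divided by OD. At each fixed light setting that permits partner expression, we will report R = P(inverter output on) / P(inverter output off), with its spread across replicates. R > 1 will suggest repressor-associated suppression, and R < 1 output burden. R near 1 will not establish independence, since the effects can cancel.

We will attribute a dependence to the inverter only if it disappears in an added inverter-free strain under the same lights. That strain's reversed, potentially weaker output leaves burden unmatched. Prior evidence is sparse, so we assume no effect size or mechanism.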